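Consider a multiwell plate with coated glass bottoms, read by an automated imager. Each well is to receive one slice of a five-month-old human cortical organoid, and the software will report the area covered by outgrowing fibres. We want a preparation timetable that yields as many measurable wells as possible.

A reading requires outgrowth, and outgrowth requires living tissue attached to the glass. Slicing young and floating the slices preserves more living tissue. However, on coated glass in chips, slices floated for days or weeks fail to attach, and these wells present the same kind of surface. Slicing late usually costs only the dead centre, which falls out and leaves a ring that attaches and sprouts. Attachment therefore takes priority. Keep the organoids whole until plating day, cut at 200–250 µm, incubate for 1–3 hours, and plate, rings included.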